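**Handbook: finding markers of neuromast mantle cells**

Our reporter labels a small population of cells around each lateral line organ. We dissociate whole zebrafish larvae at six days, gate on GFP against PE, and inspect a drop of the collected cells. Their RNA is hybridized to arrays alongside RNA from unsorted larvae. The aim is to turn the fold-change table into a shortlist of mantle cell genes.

1. **Assign the leading genes to organs first.** A run of trypsin, elastase and chymotrypsinogen suggests co-sorted pancreas. Autofluorescent or weakly reporter-positive cells can survive both gating and inspection, and their abundant, exclusive transcripts can outrank stress genes and real markers alike.
2. **Flag genes that rise and fall with those enzymes across replicates.** They may share that source. More replicates will not remove cells that enter every sort.
3. **Let known mantle-restricted genes set the search depth.** Background compresses the ratios of modest transcripts, so useful candidates may lie beyond the first hundred.
4. **Test that whole range by in situ hybridization in intact larvae.** Sorted-RNA qPCR only repeats the contamination. Budget for most probes being inconclusive or nonspecific, and stain stress-like candidates before rejecting them.
5. **Pilot the next sort.** Divide the positive-event rate of nontransgenic siblings by that of carriers to estimate the autofluorescent share, and tighten the gate if it is appreciable. Image the viscera for GFP. If qPCR shows enzyme enrichment, remove the viscera or require a second label. These precautions rest on reasoning, so confirm that enzyme enrichment falls.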